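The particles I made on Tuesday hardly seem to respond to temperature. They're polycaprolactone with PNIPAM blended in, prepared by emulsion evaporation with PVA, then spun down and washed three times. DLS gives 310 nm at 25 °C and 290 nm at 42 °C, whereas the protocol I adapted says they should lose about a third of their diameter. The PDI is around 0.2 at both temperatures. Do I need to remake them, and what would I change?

You may need to, but try a fast temperature jump first. Most likely, much of the PNIPAM was lost during emulsification and washing, because it dissolves in water below about 32 °C and nothing anchors it to the polycaprolactone (PCL). Alternatively, PCL, which is semicrystalline until about 60 °C, holds the remainder too rigidly to swell. Slow or stepped heating can also leave uncrosslinked PNIPAM blends near their cold size, even after waiting, though this may not apply with PCL. At a PDI of 0.2, your 6% change could be little more than scatter.

Dilute well in pure water and run three readings each at 25 and 45 °C, heating directly at 10 °C/min or faster and reading once the sample reaches temperature. Cool to check recovery, then repeat. If they now shrink enough, keep them and report the heating rate. Size creeping upwards while hot suggests aggregation is masking shrinkage, especially in PBS or saline, so read promptly and dilute further in pure water.

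If they still barely respond, freeze-dry a few milligrams and compare the composition with your feed by proton NMR in deuterated chloroform. FTIR is a quicker alternative, with PNIPAM amide bands near 1650 and 1540 cm⁻¹ and the PCL carbonyl near 1725 cm⁻¹. If you kept the supernatant or washes, warm them to 45 °C, as reversible clouding points to escaped PNIPAM.

If it has washed out, I'd replace the free PNIPAM with a PCL-PNIPAM block copolymer, which anchors a responsive layer at the surface. Washing at 37 to 40 °C may retain more in a simple blend, but risks clumping, and it can still leach on cooling. If plenty is present, the matrix is probably the constraint, so reduce the PCL fraction.

Losing a third of the diameter means losing about 70% of the volume, so the particles must either be mostly water when cold or break up on heating. Check the original protocol's heating rate and whether it used grafted or crosslinked PNIPAM. If you need that much shrinkage, a crosslinked PNIPAM shell or microgel is the more dependable route.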